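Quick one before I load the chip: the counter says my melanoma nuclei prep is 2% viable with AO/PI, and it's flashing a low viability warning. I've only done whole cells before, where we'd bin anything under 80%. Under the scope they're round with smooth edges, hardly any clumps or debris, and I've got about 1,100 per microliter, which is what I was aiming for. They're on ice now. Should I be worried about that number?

No, 2% is what you want for nuclei. PI enters anything without an intact plasma membrane, so isolated nuclei read as dead. The counter is telling you that about 98% of what it counted is lysed, and the usual target is under 5% live. Smooth, round nuclei with little debris are ready to load.

1. Make sure your 1,100 per microliter is the total or PI-positive count, since the live count would badly underestimate the concentration.

2. Mix gently with a pipette just before taking your aliquot, because nuclei settle.

3. Keep them on ice, dismiss the warning and load promptly.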